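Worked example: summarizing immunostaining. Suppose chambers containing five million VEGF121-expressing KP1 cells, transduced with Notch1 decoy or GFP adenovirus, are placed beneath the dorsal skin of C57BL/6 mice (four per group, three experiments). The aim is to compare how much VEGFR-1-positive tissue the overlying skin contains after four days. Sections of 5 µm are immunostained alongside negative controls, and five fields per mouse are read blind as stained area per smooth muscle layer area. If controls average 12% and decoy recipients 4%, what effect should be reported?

Area-fraction scoring works best in tissue with a clearly bounded reference compartment, low background and a reference area that treatment leaves alone. Mouse dorsal skin suits it reasonably well. Its continuous muscle sheet, presumably the layer you mean, is easy to outline in 5 µm sections, and your negative controls establish the background. That sheet is the panniculus carnosus, which is striated muscle, so I would correct the name, although this doesn't affect the arithmetic.

The denominator could still shift, because VEGF causes leakage and swelling. To create your result by itself, however, the muscle area would have to be three times larger in decoy recipients for the same amount of staining. That is implausible after four days and would be obvious in the sections. Both groups also receive the same VEGF-producing cells, and any extra swelling in controls would reduce the apparent difference.

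The other consideration is that stained area depends on how many vessels are present as well as how much receptor each carries. A threefold fall in vessel area could produce the whole result with no change in expression per cell, and fewer VEGFR-1-positive macrophages could contribute too. Reduced vascularity is quite plausible with this treatment. But you are asking how much VEGFR-1-positive tissue the skin contains, and having fewer positive vessels is a real way of containing less. Normalizing to an endothelial marker would answer a different question and could divide out the effect you want to measure.

Report that the Notch1 decoy reduced VEGFR-1-positive area, relative to muscle layer area, from 12% to 4% at day four. That is a reduction of about 67%, or 8 percentage points, leaving one third of the GFP control value. Describe it as less VEGFR-1-positive tissue, without claiming lower expression per endothelial cell.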